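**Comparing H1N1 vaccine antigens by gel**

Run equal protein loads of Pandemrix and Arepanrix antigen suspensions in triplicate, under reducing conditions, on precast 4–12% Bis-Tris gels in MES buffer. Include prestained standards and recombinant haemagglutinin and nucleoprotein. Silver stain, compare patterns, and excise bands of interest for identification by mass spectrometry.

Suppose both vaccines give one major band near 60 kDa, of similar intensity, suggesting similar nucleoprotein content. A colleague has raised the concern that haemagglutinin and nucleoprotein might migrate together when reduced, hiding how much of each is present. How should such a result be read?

Let's ask whether our standard behaves like our sample. Recombinant haemagglutinin is usually uncleaved HA0, which runs at roughly 70 to 80 kDa, comfortably above nucleoprotein. These vaccines are grown in eggs, where haemagglutinin is largely cleaved into disulphide-linked HA1 and HA2. When we reduce it, HA2 drops to roughly 25 kDa and glycosylated HA1 runs at roughly 55 kDa, almost on top of the 56 kDa nucleoprotein. The standards can thus separate neatly while the vaccine proteins overlap.

Could that contribution be too small to matter? Haemagglutinin is a principal component of these vaccines, so HA1 should make up a substantial part of the band. Silver staining also saturates readily, which could conceal further differences. Routine mass spectrometry would identify both proteins without establishing their proportions.

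Our colleague is right, and we should read the band as probably HA1 plus nucleoprotein. Similar intensity does not establish similar nucleoprotein content. We should run non-reduced samples, where haemagglutinin moves higher, or use PNGase F to shift HA1 to roughly 40 kDa. We can then compare nucleoprotein by immunoblot against a dilution series or by quantitative mass spectrometry with labelled peptides.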